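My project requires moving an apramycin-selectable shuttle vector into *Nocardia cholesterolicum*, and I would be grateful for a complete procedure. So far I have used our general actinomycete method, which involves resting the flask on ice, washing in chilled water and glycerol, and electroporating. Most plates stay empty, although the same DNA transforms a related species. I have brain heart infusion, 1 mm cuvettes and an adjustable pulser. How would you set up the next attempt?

The change I would put first is washing at room temperature. This species can clump heavily in the cold, which probably keeps plasmid away from many cells and makes the pulse uneven. Success in a relative does not tell you how your cells will disperse.

1. Add 1 mL of overnight culture to 100 mL of brain heart infusion supplemented with 1% glycine and 0.25% Tween 80. Grow at 30 °C and 200 rpm to an OD600 of roughly 1.2.
2. Omit the rest on ice. Pellet the cells for 10 minutes at 2,400 × g and 15 °C.
3. Using room-temperature solutions, give three deionized water washes and one 10% glycerol wash, with the same spin speed and duration. About 50 mL each is reasonable, though no volume is established. Watch for lumps that refuse to disperse.
4. Take up the pellet in 0.75 mL of 10% glycerol and put it on ice now. Proceed at once, as freezing has not been validated.
5. Combine 40 µL with 5–6 µg of vector and pulse in a 1 mm cuvette at 1.25 kV, 25 µF and 100 Ω. Treat another aliquot identically without DNA.
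6. Add 400 µL of brain heart infusion and allow two hours at 30 °C. Plate on 50 µg/mL apramycin and incubate for three to five days.
7. Make sure the no-DNA plate is blank, then confirm candidates by PCR. Retest negatives, because colony PCR can miss true transformants.

Expect a modest number of clones. These settings are workable rather than optimized, and the temperature advice comes from limited experience with one strain.

If lumps and low yields persist, compare both wash temperatures on a divided culture before altering the pulse. Match final densities and chilling, inspect both under a microscope, and calculate efficiency as colonies/(micrograms of DNA × fraction plated). Repeat with independent cultures before settling on a routine.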